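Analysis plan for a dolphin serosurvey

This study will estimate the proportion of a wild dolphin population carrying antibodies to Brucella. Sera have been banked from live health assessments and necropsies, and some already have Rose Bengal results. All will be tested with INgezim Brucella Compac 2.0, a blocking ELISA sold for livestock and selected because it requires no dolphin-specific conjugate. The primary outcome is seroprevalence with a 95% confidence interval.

The serum dilution will be fixed before survey samples are classified. Livestock dilutions will not be adopted, because concentrated dolphin serum can inhibit the assay without Brucella exposure and so exaggerate seroprevalence. The planned setting is 1:20 (5 µL serum plus 95 µL diluent), with the 40% cut-off retained.

Because this setting rests on few infected animals, it will be verified as follows.

1. Positive references will come from culture-confirmed dolphins. Dozens of negative references will come from previously seronegative dolphins in managed care, without wild contact or compatible clinical history.
2. Each will be tested in duplicate at 1:5, 1:10, 1:20 and 1:40.
3. Percent inhibition, 100 × (1 − sample optical density / negative control optical density), will be plotted by panel and dilution.
4. Dilutions producing false positives will be rejected. The most sensitive remaining dilution will be selected, since overdilution loses true positives.
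5. Sensitivity and specificity will be reported with confidence intervals, using independent sera where available.

Negative Rose Bengal results will not overrule ELISA positives, which will be interpreted as exposure.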